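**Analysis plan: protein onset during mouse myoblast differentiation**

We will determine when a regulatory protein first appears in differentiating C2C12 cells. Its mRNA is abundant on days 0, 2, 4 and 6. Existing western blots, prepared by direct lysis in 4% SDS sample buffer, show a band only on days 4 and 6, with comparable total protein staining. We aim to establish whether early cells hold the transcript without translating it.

Extraction will be evaluated before onset is assigned. SDS alone can underreport a protein, making a gradual rise resemble an abrupt switch. Comparable loading does not establish target recovery.

1. We will prepare 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue and 5% β-mercaptoethanol. A second batch will include 300 mM NaCl, with 0.6 mL of 5 M stock replacing water in each 10 mL.
2. Each harvest will be washed twice in cold PBS and divided into equal pellets. Day 6 will serve as the known expresser.
3. One pellet will receive each buffer, at about 50 µL per million cells or the equivalent mass of myotubes. Sonication and heating will be identical.
4. Equal portions of each pair will share a blot. Because salt can distort lanes, we will integrate whole bands at unsaturated exposures and normalize to total protein.
5. If salt reveals or strengthens the band across independent cultures, it will be used at every time point. Knockdown will establish specificity. A salt titration and re-extraction of insoluble material will assess remaining losses.
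6. If salt has no effect, we will retain the standard buffer and record early samples as undetectable under the conditions tested.

We assume no particular gain, since the basis for adding salt is qualitative and confined to RGC-32 in B cell lines. A specific day 0 band would mean the protein is already present before differentiation, even if later levels remain much higher.

Only if early protein is detectable yet low relative to mRNA will we proceed to cycloheximide chases and proteasome inhibition. These will use the selected buffer, include MYC as a short-lived control, and end before cell death begins. Stable protein that does not accumulate will be interpreted as indirect support for reduced translation.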